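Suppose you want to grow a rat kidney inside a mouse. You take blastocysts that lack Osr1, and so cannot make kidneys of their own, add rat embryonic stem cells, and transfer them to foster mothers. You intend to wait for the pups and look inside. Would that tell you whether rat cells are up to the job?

It could easily tell you the wrong thing. You get a kidney only when the tail is more than about 30–40% rat, and embryos carrying a large rat share are dead after E14.5. My own bet is that their hearts fail. By birth, you may have nothing left but animals that never had enough donor cells. So measure each tail by flow cytometry, genotype the host, and graph kidney number against rat share. Only nulls above that range can support a negative answer. To catch them alive, dissect at E13.5.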